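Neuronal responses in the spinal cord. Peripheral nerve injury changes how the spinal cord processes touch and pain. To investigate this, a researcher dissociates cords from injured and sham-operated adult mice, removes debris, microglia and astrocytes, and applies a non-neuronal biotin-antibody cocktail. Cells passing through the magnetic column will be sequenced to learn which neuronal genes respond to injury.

Passing through a column does not establish that a cell is a neuron. In brain, the cocktail sometimes achieves 90% purity and sometimes leaves abundant oligodendrocytes or endothelium. Unequal carryover would masquerade as an injury response. Experience varies between laboratories and may not transfer to cord, so test spare tissue first.

Measure Olig2, Pecam1 and Cldn5 relative to Map2 by RT-qPCR, adding Rgs5, Aif1 and Gfap for other contaminants. Strong Olig2 suggests oligodendrocyte carryover, for which anti-O4 depletion before the cocktail is worth trying. Strong Pecam1 and Cldn5 indicate endothelium. In that case, supplement the 20 µL of anti-biotin MicroBeads with 10 µL of CD31 MicroBeads and incubate for 12 minutes at 2–8°C before separation.

Neither remedy is well established here. Compare treated and untreated halves of one suspension, looking for a higher Ct(contaminant marker) − Ct(Map2) with acceptable neuronal recovery.

Then quantify cells and RNA, since yields can differ more than tenfold. Below roughly 100 ng, both injured and sham samples need the same low-input library preparation.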